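Would you keep a cell line that had less of a protein after you added a gene for it? With the clock repressor CRY1, perhaps you should. Total protein can fall, possibly through feedback, even as its targets are more strongly repressed. Demand a brighter band and you discard working clones. Whenever we make the usual appearance of success compulsory, we lose the successes that look different.

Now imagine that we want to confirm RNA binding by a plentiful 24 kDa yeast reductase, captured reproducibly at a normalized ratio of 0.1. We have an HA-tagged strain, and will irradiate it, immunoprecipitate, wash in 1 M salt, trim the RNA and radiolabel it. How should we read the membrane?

You'll want to demand label at 24 kDa, just as you wanted more CRY1. But that low ratio is an average, and it might conceal a few good binders that run somewhere else. They would be our discarded clones, written off as contamination. We have little evidence on how common they are, and don't know what makes them different.

So image everything, with untagged and unirradiated controls, and probe the same membrane for HA. Expose until faint species show. Match each radioactive band to them, and divide its label, minus background, by its own unsaturated HA signal. Is the main band blank? It may still bind RNA that labels inefficiently.

And don't announce a subpopulation just because the extra species is there without UV. Proteases could have made it after lysis, especially if it runs fast. First see whether it grows as lysate stands, fades with inhibitors, or disappears when you tag the other end.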